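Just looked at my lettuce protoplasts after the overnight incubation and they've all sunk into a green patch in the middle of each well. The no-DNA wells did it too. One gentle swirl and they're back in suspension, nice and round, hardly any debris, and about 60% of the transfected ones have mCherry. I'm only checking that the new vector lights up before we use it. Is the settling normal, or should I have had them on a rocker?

The settling is completely normal, and you didn't need a rocker. Protoplasts are denser than the usual incubation solutions, such as W5 or WI, so they sink, and small movements of the plate gather them in the middle of the well. Overnight incubation without shaking is standard, and rocking can break cells that have no wall to protect them.

Round cells that resuspend with one swirl and leave hardly any debris are healthy, and 60% is a good transfection rate. As long as the no-DNA wells don't show the same signal at the same exposure, which rules out chlorophyll coming through the red filter, your vector lights up and you can go ahead with it.

Take a few brightfield and mCherry pictures of both sets today for your records, while the cells still look good. Letting them settle for a few minutes first makes that easier, as they'll all be in one focal plane. Next time, do it just the same way.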